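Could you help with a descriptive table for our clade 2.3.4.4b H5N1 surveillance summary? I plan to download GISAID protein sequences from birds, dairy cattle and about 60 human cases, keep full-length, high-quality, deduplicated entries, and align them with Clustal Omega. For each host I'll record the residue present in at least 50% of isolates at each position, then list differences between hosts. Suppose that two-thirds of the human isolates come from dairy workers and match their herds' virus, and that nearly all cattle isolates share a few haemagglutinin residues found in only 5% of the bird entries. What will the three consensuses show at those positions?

A majority consensus reports whichever residue dominates the entries collected. Nearly all cattle isolates carry the residues in question, so the cattle consensus will show them. Only 5% of bird entries do, so the bird consensus will show the usual avian alternatives, assuming one predominates. About 40 of the 60 human isolates match herd viruses, which clears the 50% threshold whatever the other 20 carry.

The difficulty is that these groups differ in ancestry as well as host. The bird entries pool many lineages, places and years, whereas the cattle entries descend mostly from one introduction, and the dairy-worker cases sample that same outbreak. Any residue carried by the founding virus will appear in both mammalian columns, whether or not it matters in mammals. Identical filtering and alignment do not cancel this imbalance, and the agreement between cattle and humans is not independent evidence. The 5% of bird entries could include relatives of the founder or spillback from farms.

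Deduplication could also alter the vote. Removing repeat submissions of an isolate is harmless, but collapsing identical proteins could shrink the closely related dairy-worker cases disproportionately. If the other 20 stayed distinct, the dairy group would have to lose about half its entries to forfeit its majority, which is plausible for near-identical sequences. Deduplication should therefore be by isolate.

With one entry per isolate, the cattle and human consensuses will share the cattle-lineage residues, at nearly 100% and roughly 67% respectively, while the bird consensus will differ. That pattern reflects shared descent and exposure and cannot by itself show host adaptation. The table should give residue frequencies and sample sizes, split human cases by exposure source, and stratify birds by genotype, with the differences labelled as lineage-associated.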